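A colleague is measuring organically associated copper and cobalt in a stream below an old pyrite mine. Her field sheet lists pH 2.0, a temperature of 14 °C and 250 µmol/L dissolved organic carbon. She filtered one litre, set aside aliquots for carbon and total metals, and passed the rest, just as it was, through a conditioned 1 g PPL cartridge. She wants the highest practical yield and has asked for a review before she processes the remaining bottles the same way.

Her approach is right for this stream. Loading unadjusted water costs yield in fresh water near pH 8, where most organic ligands are charged and carry their metals through the cartridge. There, lowering the pH to 2 retains about four times the carbon. That outweighs the dissociation of complexes and gives roughly double the copper and quadruple the cobalt, although the copper benefit is gone by mid-estuarine salinity.

Her stream is already at pH 2.0. Its ligands are as protonated as that treatment would make them, so she should carry on loading it as collected, following these steps.

1. Filter each sample and keep aliquots for dissolved organic carbon and total dissolved metals.
2. Condition the cartridge with methanol followed by 0.01 M trace-metal-grade HCl.
3. Load the water slowly. One litre supplies 0.25 mmol carbon, comfortably below the limit of about 1 mmol per gram of sorbent.
4. Rinse with two cartridge volumes of 0.01 M HCl, and dry the bed under nitrogen.
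5. Elute with at least 5 mL methanol, and weigh the eluate to find its volume.
6. Evaporate a known aliquot completely and redissolve it in 1 M nitric acid containing a rhodium internal standard. Sonicate for 10–15 minutes, then measure by ICP-MS.
7. Take replicates and procedural blanks through the same steps. Subtract the blank, scale the aliquot to the whole eluate, and divide by the total dissolved metal loaded to obtain recovery. If the totals are measured using chelating resin, UV-digest that water first so that strongly bound cobalt is counted.

A small recovery would not by itself indicate a fault, because PPL captures only part of the organic matter and much of the metal in such water is inorganic. She should report her values as metal extractable by PPL at pH 2.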